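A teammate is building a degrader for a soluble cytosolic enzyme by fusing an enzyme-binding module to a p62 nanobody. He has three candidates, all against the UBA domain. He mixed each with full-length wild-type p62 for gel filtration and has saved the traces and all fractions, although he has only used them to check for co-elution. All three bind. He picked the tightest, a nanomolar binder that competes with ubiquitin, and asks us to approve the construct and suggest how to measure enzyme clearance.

Approval should wait until we know where p62 eluted with each candidate. Autophagic capture needs many LC3-interacting motifs close together. A soluble enzyme cannot cluster receptors, so it relies on p62 oligomers. A UBA nanobody can dismantle those oligomers even though the PB1 domain that builds them is intact, which could make his tightest binder the worst choice.

1. Run wild-type p62 alone and the assembly-defective K7A/D69A mutant on the same column. Use these as landmarks, because disordered regions make globular standards misleading.
2. Titrate each nanobody to an excess over p62 subunits, with free binder well above its dissociation constant. Run each alone too, and collect from the void through the free-nanobody peak.
3. Check gels for full-length p62 leaving the void and reappearing near the mutant or slightly earlier. That indicates disassembly, whereas missing or shortened protein suggests precipitation or proteolysis.
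4. Confirm by counting large particles by negative-stain electron microscopy. Count puncta in nanobody-expressing cells with and without bafilomycin A1. A persistent decrease argues against faster clearance, though ubiquitin competition could also cause it.
5. Choose a candidate that binds while preserving oligomers, even if its affinity is lower. If none does, seek more binders.
6. Test the degrader on soluble, oligomeric and organelle-bound mCherry-GFP reporters, scoring red-only puncta and protein loss. Include p62 fused directly to the targeting module as a positive control, verify dependence on p62 and ATG5, and then measure loss of the enzyme itself.

A disruptive candidate may still suit densely clustered cargo such as mitochondria, where the target gathers the receptors. Merely multimerizing the enzyme may not suffice, since the required density is unknown. The evidence for disruption rests on a single nanobody, so any of his three could leave oligomers intact. Step 5 should be decided by measurement.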